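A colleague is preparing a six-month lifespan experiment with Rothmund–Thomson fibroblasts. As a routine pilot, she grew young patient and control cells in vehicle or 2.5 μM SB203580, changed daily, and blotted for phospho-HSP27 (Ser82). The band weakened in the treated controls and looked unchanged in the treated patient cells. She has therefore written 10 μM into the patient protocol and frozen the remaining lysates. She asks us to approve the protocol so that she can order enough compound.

The dose increase should wait, because this pilot does not show that 2.5 μM failed. Rothmund–Thomson fibroblasts can retain phospho-HSP27 when p38 is already inhibited, probably through phosphorylation that bypasses MK2. The response of the controls does not validate the marker in patient cells. Quadrupling the concentration would invite off-target effects and confound six months of growth comparisons.

She should thaw the lysates and probe for total MK2, the direct substrate of p38, on a gel that separates 45–50 kDa clearly. The patient lanes will then settle the order.

- If vehicle gives a doublet and drug leaves only the lower band, activated MK2 has been lost. She should budget for 2.5 μM in all strains and stop using phospho-HSP27 to monitor this one.
- If the upper band survives treatment, she should examine the drug stock and dosing before proceeding.
- If vehicle gives no doublet, the test is inconclusive. She should repeat it alongside anisomycin-treated cells (30 μM, 45 minutes) to locate the shift.

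Few patient strains have been examined this way, so any strain she adds needs its own check.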